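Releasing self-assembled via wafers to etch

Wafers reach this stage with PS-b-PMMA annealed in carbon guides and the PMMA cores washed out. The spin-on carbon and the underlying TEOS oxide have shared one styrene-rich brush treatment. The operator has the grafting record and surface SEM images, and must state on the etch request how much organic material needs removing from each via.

Writing down the brush thickness can understate the load by an order of magnitude and leave the vias closed. The shared treatment may give PS-wetting carbon but PMMA-wetting TEOS. PMMA then carpets the floor, and the PS bonded to it forms a thick barrier below the core.

1. Test each material separately, since the grafting record cannot establish wetting. Anneal lamellar PS-b-PMMA at 1.25 times its period on treated and untreated blanks.
2. Read them optically against untreated oxide, which prefers PMMA, because heat can weaken the top surface's PS preference. Islands on treated carbon with holes on treated oxide normally signal a buried plug.
3. Report the total polymer under a developed via from cross-sectional TEM. Surface images cannot supply this essential figure.
4. Request directional oxygen plasma lasting that thickness divided by the in-hole rate, plus overetch. Confirm that the remaining mask can withstand the fluorocarbon step.
5. Inspect the oxide after stripping to verify opening and diameter.
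6. If mask is short, try a neutral or PS-wetting floor to reduce the residue. Only simulation supports this remedy, so section a sample again.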